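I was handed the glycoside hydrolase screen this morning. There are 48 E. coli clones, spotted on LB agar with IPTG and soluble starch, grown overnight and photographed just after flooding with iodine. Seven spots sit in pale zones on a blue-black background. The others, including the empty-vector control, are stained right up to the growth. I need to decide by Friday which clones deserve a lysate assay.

Iodine gives its dark colour with long starch chains, and that colour is lost as they are cut. Do I need any other category of positive? I would on unstained high-molecular-weight levan agar, where partial digestion by an endo-levanase can increase cloudiness. Here, though, I am reading iodine binding to starch, so that concern does not arise.

I will score the pale zones against the empty-vector control as usual, recover those seven clones from their stocks, and assay their lysates for starch hydrolysis.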